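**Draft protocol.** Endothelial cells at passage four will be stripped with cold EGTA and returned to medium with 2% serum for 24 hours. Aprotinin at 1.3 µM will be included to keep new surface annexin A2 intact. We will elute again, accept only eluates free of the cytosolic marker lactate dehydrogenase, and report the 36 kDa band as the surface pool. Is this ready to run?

**Comments.** The usual worry is contamination by annexin A2 from broken cells, but your lactate dehydrogenase criterion covers that.

My concern is that you disable one agent and assume that its effect is gone. Where two agents can each produce an effect, the survivor goes on producing it. A fragment of the protein Alix, for example, still binds its partner Gag after one contact is destroyed, because a second contact holds.

Here aprotinin removes plasmin, but serum may bring another enzyme that clips the same tail. You would underestimate the surface pool, and might blame leftover fragments on bad aprotinin.

In such cultures, a chymotrypsin-like activity, probably from the serum, can be the main source of the 33 kDa form. Plasmin's product is so close in size that they look like one band, and either enzyme keeps cutting when the other is blocked. The evidence comes from one line, so confirm it in yours.

1. Replace aprotinin with 0.66 µM α2-antiplasmin plus 30 µM fresh chymostatin, from the start of recovery.
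2. Include untreated and single-inhibitor wells.
3. Resolve 30–36 kDa well, and probe with a C-terminal antibody beside lysate of stripped cells.
4. Report the 36 kDa band as the surface pool only if the signal below it is very faint.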